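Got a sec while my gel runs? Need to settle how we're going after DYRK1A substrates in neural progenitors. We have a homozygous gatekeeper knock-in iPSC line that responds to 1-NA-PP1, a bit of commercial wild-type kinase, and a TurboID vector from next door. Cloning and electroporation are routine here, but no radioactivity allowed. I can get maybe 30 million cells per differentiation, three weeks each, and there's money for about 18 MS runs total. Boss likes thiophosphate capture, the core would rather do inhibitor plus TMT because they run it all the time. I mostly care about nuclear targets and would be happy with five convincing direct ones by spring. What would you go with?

I'd go with inhibitor plus TMT, then test directness with your commercial kinase. Capture usually needs a milligram or more of protein per sample, and even a knock-in that responds to inhibitor can label weakly in nuclei, so endogenous DYRK1A from 30 million cells could cost you several differentiations for very few hits.

1. Set the 1-NA-PP1 dose by blot, trying about 1 to 10 µM against a known readout such as cyclin D1 phospho-T286.
2. Treat knock-in and parental progenitors with vehicle or inhibitor for 20 to 30 minutes to limit downstream effects. Stagger three differentiations, giving twelve samples for one TMTpro set.
3. Aim for 100 to 200 µg per sample, enrich phosphopeptides, and run about ten fractions plus two total proteome runs. Lyse whole cells in denaturant, since sites can change during nuclear isolation.
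4. Pick 10 to 15 nuclear proteins whose sites fall only in the knock-in, favoring proline at +1 and arginine at −3 or −2.
5. Test purified fragments and alanine mutants with your kinase, ordinary ATPγS, PNBM and a thiophosphate ester blot. Keep the last six runs for site confirmation.

If the list is thin, overexpress tagged AS kinase in the knock-in and confirm that it binds its partner DCAF7. If specific labeling clearly rises by blot, spend those runs on capture instead. Extra kinase can label nonphysiological targets, so hits still need to respond to inhibitor at endogenous levels. I'd skip TurboID unless you want binding partners, since proximity doesn't show phosphorylation.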